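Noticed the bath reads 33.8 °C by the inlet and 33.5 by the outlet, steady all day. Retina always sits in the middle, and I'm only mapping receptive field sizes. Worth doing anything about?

No, leave it as it is. A steady 0.3 °C drop across a perfused bath is normal and too small to matter for receptive field sizes, especially with the retina always in the same spot. Note both readings for your methods and keep mapping.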